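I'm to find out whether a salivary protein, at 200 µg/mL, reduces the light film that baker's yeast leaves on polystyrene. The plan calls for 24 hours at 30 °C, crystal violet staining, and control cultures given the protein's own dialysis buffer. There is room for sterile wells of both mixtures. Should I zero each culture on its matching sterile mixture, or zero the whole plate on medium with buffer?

The obvious worry is that salts in the protein stock will change adhesion, but the controls get the same dialysis buffer, so that's covered.

I'm less sure about measuring a background where there are no cells and deducting it where there are many. That works only if the cells leave the background alone. If they diminish it, I take away something that was never in the sample.

Here the background would be dye held by protein, probably as a coat on the plastic. Yeast might digest the protein or occupy the surface first. A matching blank would then be too large, and with so light a film, the excess could pass for strong inhibition.

In bacterial assays, added protein can stain more in sterile medium than in a culture, so that subtracting it creates inhibition from nothing. For yeast that's only a suspicion, but I can look for it. I'll put both cultures and both sterile mixtures on every plate and plot them raw, checking that the buffer culture stands clear of its blank. If sterile protein clearly outstains the treated culture, it can't be that culture's background, though a lower reading wouldn't validate it either.

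So I'll zero everything on medium with buffer, compare the cultures across independent experiments, and report the protein's sterile staining separately. If that staining is big enough to hide a reduction that matters, I'll count attached cells under the microscope.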